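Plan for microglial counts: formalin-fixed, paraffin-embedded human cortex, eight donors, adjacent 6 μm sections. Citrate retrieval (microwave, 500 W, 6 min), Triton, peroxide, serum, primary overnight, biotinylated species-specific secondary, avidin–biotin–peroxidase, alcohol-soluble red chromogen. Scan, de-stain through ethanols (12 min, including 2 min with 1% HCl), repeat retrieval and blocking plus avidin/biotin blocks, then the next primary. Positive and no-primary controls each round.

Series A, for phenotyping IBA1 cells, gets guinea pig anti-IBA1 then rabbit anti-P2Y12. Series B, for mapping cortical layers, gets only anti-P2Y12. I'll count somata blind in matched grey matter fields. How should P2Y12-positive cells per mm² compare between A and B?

Sequential staining with an alcohol-soluble chromogen was developed for formalin-fixed paraffin sections. It relies on antigens being cross-linked in place and tolerating solvents and heat, and your cortex fits that description.

The extra cycle could conceivably damage P2Y12, but this protein has already been through alcohols, clearing agent and hot wax. Two minutes of acid alcohol and another short retrieval add little, and somata would have to fade below recognition to change a count. Leftover IBA1 reagents are also unlikely to hide it, since they sit on a separate, cytoplasmic protein, while P2Y12 is abundant across the membrane.

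Carry-over could instead inflate A by making IBA1-positive, P2Y12-negative cells appear positive. However, acid, heat and peroxide inactivate the old peroxidase, the avidin/biotin blocks cover the old complex, and your species-specific secondary should ignore guinea pig IgG. The second-round no-primary control, on a section previously stained for IBA1, would reveal any remainder.

I would expect essentially the same P2Y12-positive density in both series, with paired A/B ratios scattered around one across the eight donors. Staining intensity may differ a little, and adjacent sections sample somewhat different cells, but neither should shift the counts systematically.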